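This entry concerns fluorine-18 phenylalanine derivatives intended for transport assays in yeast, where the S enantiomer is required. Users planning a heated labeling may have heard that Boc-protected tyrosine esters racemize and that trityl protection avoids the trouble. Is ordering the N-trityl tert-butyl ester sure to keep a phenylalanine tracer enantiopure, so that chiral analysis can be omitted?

Order the N-trityl tert-butyl ester, but keep the chiral analysis, because this is the best bet and not a guarantee. Among tyrosine-type tracers it gives essentially one enantiomer, while Boc esters racemize partly or almost fully. However, those precursors also differ in ring substitution, source and labeling procedure, and another amino acid may behave differently.

1. Resolve a racemic standard by chiral HPLC, since a single peak proves nothing unless the column can separate the pair.
2. Measure the precursor's enantiomeric excess as ee = 100 × (S − R)/(S + R). A low result calls for fixing its synthesis, which no change of eluent can do.
3. Label a batch and measure ee again. The difference shows what the procedure costs.
4. If only a Boc tert-butyl ester is obtainable, try eluting with 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol from a water-rinsed carbonate QMA cartridge. For tyrosine-type esters, this roughly halves the 20-point loss expected with hydroxide.

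Approve the route for yeast assays on the strength of the product's measured ee.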